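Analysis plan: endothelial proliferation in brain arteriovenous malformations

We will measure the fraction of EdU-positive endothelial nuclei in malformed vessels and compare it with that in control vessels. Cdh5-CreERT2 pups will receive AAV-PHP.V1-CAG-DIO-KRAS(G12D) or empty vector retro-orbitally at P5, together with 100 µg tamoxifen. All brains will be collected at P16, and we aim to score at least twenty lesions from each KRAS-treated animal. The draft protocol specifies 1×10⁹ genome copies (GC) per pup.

Keep the dose at 1×10⁹ GC and proceed with the drafted comparison. This amount becomes a problem when mice must reach adulthood with a few separate malformations, because it seeds several dozen and reduces survival. Such work starts near 3×10⁷ GC. Here, collection comes eleven days after injection and each brain must supply many lesions, so the higher dose fits. The lower one would provide only about two per brain.

We will inject 10 µL at 1×10¹¹ GC/mL, diluted in PBS with 0.001% Pluronic F-68. Since lots differ, we will confirm lesion yield in the first litter. Pups will be checked daily against humane endpoints, and any early losses will be reported.

Lesions will be sampled systematically throughout each brain. For every animal, we will divide EdU-positive endothelial nuclei by all endothelial nuclei scored, using matching regions in Cre-positive controls. The mouse will be the experimental unit, and the group comparison will account for litter. We will report the difference in labelled fraction with its 95% confidence interval.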